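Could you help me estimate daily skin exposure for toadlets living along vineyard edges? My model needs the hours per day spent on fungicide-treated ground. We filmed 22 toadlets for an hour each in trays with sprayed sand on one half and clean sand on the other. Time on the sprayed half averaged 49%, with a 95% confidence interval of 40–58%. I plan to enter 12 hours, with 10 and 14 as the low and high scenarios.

Values near 50% often arise because newly placed toadlets sit still or wander before choosing where to rest. The same animals may clearly avoid the fungicide over a day. Your interval describes only the filmed hour, so it cannot supply daily exposure limits.

Repeat the test for 24 hours, with infrared light overnight. Scoring every 15 minutes is enough. Calculate each toadlet's treated / (treated + clean) fraction and build your scenarios from those values. Until then, mark daily contact time as unknown. Keep a no-avoidance scenario regardless, because avoidance on sand may weaken on vineyard soil.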